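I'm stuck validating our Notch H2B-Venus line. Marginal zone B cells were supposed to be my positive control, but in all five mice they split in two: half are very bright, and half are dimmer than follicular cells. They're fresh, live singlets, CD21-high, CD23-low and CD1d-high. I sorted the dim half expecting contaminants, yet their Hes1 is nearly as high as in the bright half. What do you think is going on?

Your line is probably fine. Marginal zone cells can split like this with a Notch H2B-Venus reporter, and the dim half has most likely signaled and then lost Venus. Unlike resting follicular cells, they self-renew and are primed to become plasma cells. Division dilutes Venus, and differentiation seems to lower it further, though the mechanism is unsettled. High Hes1 fits, but doesn't prove ongoing signaling, since other pathways also regulate it.

Stain for Ki-67, Irf4 and Blimp1, which I'd expect to be higher in the dim half. Then sort both halves onto DLL1 with BAFF for 48 hours, with and without DAPT, and measure Venus and Hes1 mRNA. DAPT-sensitive Venus transcript in the dim cells shows that their reporter still works.

If they have DAPT-sensitive Hes1 but no Venus transcript, consider silencing. Overlay a wild-type spleen, since silencing should leave a similar truly negative fraction among follicular cells. There are two likely forms:

1. X inactivation applies only if the insertion is X-linked and your five mice are heterozygous females, so check their sexes and pedigree. An X-linked male passes the reporter to all daughters and no sons.
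2. Variegated transgene silencing can affect males and autosomal loci too. Homozygosity may raise the expressing fraction, but another founder or a targeted line is the lasting fix.

Reporter lag in recent arrivals is much less likely, as these should be at least as bright as follicular cells.

Use the bright peak as your positive control once you have confirmed its Notch dependence. Gate at the valley, report the bright median and the percentage of dim cells separately, and don't treat dim cells as unsignaled on Venus alone.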